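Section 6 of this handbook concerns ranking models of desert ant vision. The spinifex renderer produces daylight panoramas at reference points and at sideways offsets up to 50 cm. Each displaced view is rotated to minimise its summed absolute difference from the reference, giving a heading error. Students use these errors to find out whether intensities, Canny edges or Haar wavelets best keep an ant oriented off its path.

Most people first compare each encoding with untouched greyscale. That flatters edges and wavelet details, which turn uniform sky into zeros while greyscale remains dominated by bright gaps around nearby plants.

1. Export the renderer's sky mask and view it, to ensure that pale sand is spared.
2. Set sky to zero in both views, leaving terrain unchanged, and verify that skyline contrast drops. Make this the main baseline, since it can lift pixels from about last to level with edges at 1°/px. Report untouched greyscale too.
3. Run everything at 0.5, 1, 2 and 4°/px, using first-level vertical Haar magnitudes for wavelets. Their advantage depends on fine distant detail, which downsampling destroys.
4. Report the offset at which 10% of locations err by over 22.5°. Vary that angle, so that the ranking does not rest on one cutoff.
5. Repeat with an obstruction and with 5° and 10° of pitch and roll, because winners change with conditions.
6. Claim superiority over intensities only when an encoding beats the main baseline. Otherwise, sky handling alone delivers the gain.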